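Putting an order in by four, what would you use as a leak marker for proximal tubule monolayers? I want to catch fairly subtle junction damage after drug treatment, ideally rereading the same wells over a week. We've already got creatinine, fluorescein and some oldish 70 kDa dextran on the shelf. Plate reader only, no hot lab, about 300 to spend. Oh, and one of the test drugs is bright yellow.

Order 4 kDa TRITC-dextran. It is small enough to reveal modest junction damage, washes out for repeat readings, and reads at about 550 nm excitation and 580 nm emission, clear of most yellow compounds. Around 100 mg is plenty and should fit your budget, but check the price and your reader's filters. Texas Red 3 kDa dextran is a good alternative at about 595/615 nm. Add black plates if you have none.

I wouldn't rely on your shelf stock. Proximal tubule cells can transport both creatinine and fluorescein, so a drug acting on transporters could look like a barrier change, and the yellow drug may interfere with fluorescein's signal. The 70 kDa dextran mainly reports gross holes and, if labelled, may have shed free dye.

Assuming 24-well inserts, start with 0.5 mg/mL apically in warm, phenol red-free medium, with 200 µL above and 600 to 800 µL below to suit your inserts. After two hours at 37 °C, read 100 µL of basolateral medium against a standard curve. Wash both sides two or three times and return to treatment medium. Keep everything sterile, and measure before dosing and then every 48 hours, comparing each well with its own baseline and with vehicle wells. Take a basolateral blank before each round, since these cells endocytose dextran and may release some later.

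Include a cell-free insert and a separate positive control, such as 2 to 5 mM EGTA in calcium-free buffer. Before starting, read the yellow drug at its top concentration both alone and with a dextran standard to catch fluorescence or quenching.

If you can borrow a TEER meter, use it too, as it can detect changes in ion permeability that dextran misses, although proximal tubule resistance is low to begin with. If your reader only has green filters, buy 4 kDa FITC-dextran instead and wash the drug out before each assay.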